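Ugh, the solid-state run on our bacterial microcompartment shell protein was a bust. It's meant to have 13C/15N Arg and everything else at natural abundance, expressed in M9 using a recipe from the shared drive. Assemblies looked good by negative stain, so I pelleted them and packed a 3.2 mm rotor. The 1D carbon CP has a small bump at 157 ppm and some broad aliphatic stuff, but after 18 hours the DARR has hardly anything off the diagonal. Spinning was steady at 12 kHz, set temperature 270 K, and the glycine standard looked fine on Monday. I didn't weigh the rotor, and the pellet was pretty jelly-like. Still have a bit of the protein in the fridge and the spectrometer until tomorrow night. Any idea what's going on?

My best bet is too little labeled protein in the rotor. In order of likelihood:

1. The pellet is mostly water. Weigh against an empty rotor, then ultracentrifuge harder (100,000 g or more) and repack, aiming for 10 to 20 mg protein.
2. Incorporation is low. Check the recipe's dose, since labeling in ordinary E. coli can drop steeply below roughly 80 mg/L arginine, though not in every setup. Run intact MS on the fridge sample today, and check that the vial is uniformly labeled, since guanidino-only 13C gives 157 ppm without cross peaks. If you regrow, add 150 to 200 mg/L label 30 minutes before induction, omitting any unlabeled arginine source.
3. The arginines are mobile. Strong INEPT or direct-excitation signals with weak CP would show this. Try 240 to 250 K, retuning and reoptimizing CP.

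Start with those 1Ds, and only run another overnight DARR (20 to 50 ms mixing) if CP shows clear arginine peaks within a few hundred scans.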